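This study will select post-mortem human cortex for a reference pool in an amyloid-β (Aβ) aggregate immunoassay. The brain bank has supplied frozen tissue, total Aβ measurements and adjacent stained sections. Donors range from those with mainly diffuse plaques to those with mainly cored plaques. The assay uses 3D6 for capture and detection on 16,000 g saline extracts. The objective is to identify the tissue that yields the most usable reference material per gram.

**Rationale.** Total Aβ will not determine selection. Dense cores should largely sediment at 16,000 g, whereas diffuse plaques may disperse during homogenisation and remain in the supernatant. Cortex with less Aβ could therefore yield more signal, and the order could reverse at 100,000 g. This expectation rests on limited mouse evidence and an unproven mechanism, so it will be tested in the donor tissue.

**Candidates.** Sections will be scored for diffuse and compact deposits before extraction. Tissue with abundant diffuse deposits will enter the pilot even when its total Aβ is low, alongside tissue rich in cored plaques.

**Preparation.** Equal masses will be bead-homogenised at 1:5 in Tris-buffered saline with fixed settings and spun for one hour at 16,000 g and 4 °C. Supernatant volumes will be recorded. Published rankings will be considered only where buffer, spin and antibody pair are comparable.

**Measurement.** Each supernatant will be divided, and one portion will be spun at 100,000 g. Both portions will be assayed in dilution series to obtain the concentrations C16 and C100. The sedimentable share will be reported as 1 − C100/C16.

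**Selection.** Yield is defined as supernatant volume multiplied by the dilution factor that reaches the target signal, per gram of tissue. Donors will be selected on their 16,000 g yield. A separate ranking at 100,000 g will guide any work requiring aggregates soluble at that force.

**Handling.** A pool with a high sedimentable share will be treated as a suspension, mixed throughout dispensing and not clarified again. Acceptance requires agreement between first and last aliquots and retention of signal after freezing. Long-term stability will be assessed separately.

**Interpretation.** High C16 will not be reported as evidence of abundant small oligomers. Any antibody change will prompt a new pilot on the actual fraction, because staining of sections does not reliably predict recognition in extracts.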